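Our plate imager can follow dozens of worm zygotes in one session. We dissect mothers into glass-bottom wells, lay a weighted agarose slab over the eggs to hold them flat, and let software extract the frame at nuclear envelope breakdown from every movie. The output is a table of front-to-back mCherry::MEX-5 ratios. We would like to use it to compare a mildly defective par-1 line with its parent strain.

Every extracted frame shows the same stage, but each egg reached it after a different time under the slab. The longest waits belong to eggs compressed while establishing polarity, which can make weak mutants variable while leaving the parent strain unaffected. Selection must therefore use the stage at slab placement. Let eggs polarize inside their mothers, inspect them in brightfield immediately after covering, and retain, in both strains, only zygotes already at maternal pronuclear migration or beyond. Seeing two pronuclei is insufficient. Only one allele supports this precaution, so check whether early-covered eggs differ.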